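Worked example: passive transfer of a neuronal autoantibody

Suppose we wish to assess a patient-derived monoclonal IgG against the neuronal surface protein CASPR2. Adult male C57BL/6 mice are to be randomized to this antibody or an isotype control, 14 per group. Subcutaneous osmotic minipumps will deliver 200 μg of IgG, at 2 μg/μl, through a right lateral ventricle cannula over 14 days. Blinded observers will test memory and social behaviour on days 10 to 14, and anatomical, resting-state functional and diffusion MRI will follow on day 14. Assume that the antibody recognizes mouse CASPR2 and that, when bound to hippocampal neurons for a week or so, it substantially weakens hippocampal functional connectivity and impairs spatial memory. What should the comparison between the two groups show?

Following your antibody from the pump, 200 μg at 2 μg/μl is 100 μl, or about 14 μg a day. IgG at that concentration is generally stable for two weeks at body temperature, and tubing adsorption or residual pump volume should cost only a modest fraction.

The main concern is that it could leave with the cerebrospinal fluid before reaching its target. A mouse makes roughly 0.5 ml of fluid a day, so continuous infusion should sustain roughly 30 μg/ml, or 200 nM, despite that clearance. Tissue levels would have to be around a hundredfold lower to fall to the low nanomolar range where a good monoclonal begins to lose occupancy. That could happen in distant tissue, but the hippocampus borders the lateral ventricle, and IgG can move a millimetre or so over days. Binding may slow its advance and favour the right side, but it should still allow about a week of exposure by the time you test.

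At the imaging step, a steel cannula or pump flow moderator could distort the functional and diffusion scans. Using MRI-compatible parts or removing the hardware beforehand deals with this, and bound antibody will not disappear in the intervening hours.

Under your assumptions, the anti-CASPR2 group should show poorer spatial memory and weaker hippocampal functional connectivity than the isotype group, possibly more markedly on the infused side. Staining for human IgG afterwards would document the distribution. Your assumptions do not predict changes in social behaviour, anatomy or diffusion measures, which may well be similar between groups.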